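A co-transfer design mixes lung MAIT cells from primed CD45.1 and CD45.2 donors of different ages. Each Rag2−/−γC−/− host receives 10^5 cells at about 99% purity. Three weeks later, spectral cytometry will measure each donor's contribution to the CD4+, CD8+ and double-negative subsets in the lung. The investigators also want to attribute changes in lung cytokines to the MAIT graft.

Inject 0.1 mg each of anti-CD4 and anti-CD8 intraperitoneally on day 2 and on day 5 or 6, then leave the graft to expand.

To see why, let M and C be the injected MAIT and conventional T cell numbers, and let m and c be their net fold changes by harvest. The contaminating fraction is Cc/(Cc + Mm). If c is ten times m, an initial 1% becomes about 9%, so an excellent sort cannot secure the cytokine attribution.

Treatment drives c towards zero. It is tempting to set m to zero for CD4+ and CD8+ MAIT cells too, but m covers everything that happens over three weeks, and antibody binding in the first week does not determine it. Eventual MAIT frequency and subset proportions change little, for reasons still unknown.

The evidence is limited, and a modest shift could matter when comparing donors. Pilot the mixture with and without treatment, counting each subset under each congenic marker. Use absolute numbers, since shrinking Cc raises the MAIT percentage by itself. Include antibody-only hosts as the cytokine baseline.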